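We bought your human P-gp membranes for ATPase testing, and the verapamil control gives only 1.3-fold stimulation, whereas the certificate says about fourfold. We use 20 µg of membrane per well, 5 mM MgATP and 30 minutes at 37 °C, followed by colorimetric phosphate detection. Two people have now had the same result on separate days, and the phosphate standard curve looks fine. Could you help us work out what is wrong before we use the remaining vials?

My best bet is that background phosphate is compressing the ratio. Stimulation is normally calculated from vanadate-sensitive activity, so first check that your calculation matches the certificate. For example, readings of 10 without verapamil and 13 with it give 1.3-fold, but become fourfold after subtracting a vanadate background of 9.

If you already subtract this, use one vial for a diagnostic plate. Run basal wells and fresh verapamil at 3, 10, 30 and 100 µM, each with and without vanadate at the protocol concentration. Include ATP without membranes and a zero-time blank, and stop the basal and 30 µM reactions at 10, 20 and 30 minutes. The pattern should identify the cause:

- High blanks suggest phosphate contamination or ATP breakdown, which a standard curve can miss. Use fresh ATP and phosphate-free buffer, and keep development time constant because ATP hydrolyses in acidic reagent.
- High activity with vanadate suggests other ATPases or a poor vanadate stock. Prepare it afresh and check the protocol's background inhibitors, typically azide, EGTA and ouabain.
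- Normal basal activity with weak stimulation points to the verapamil. Its response is bell-shaped, usually peaking around 20 to 50 µM, so recheck the dilution and keep DMSO matched at 1% or less.
- High vanadate-sensitive basal activity suggests a stimulating contaminant, such as detergent. Use fresh buffer and disposable plastic.
- A flattening time course or readings above your standards mean that the stimulated rate is underestimated. Try 10 µg for 20 minutes, or dilute before detection, especially with malachite green.
- Low basal and stimulated activities suggest damaged membranes. Store them at −80 °C, thaw quickly, hold on ice and avoid refreezing.

Compare absolute rates in nmol/min/mg with the certificate, as these show which half of the ratio is wrong. If a fresh vial still falls short, keep the rest frozen and send us the lot number, raw readings and storage history so that we can investigate and discuss replacement.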